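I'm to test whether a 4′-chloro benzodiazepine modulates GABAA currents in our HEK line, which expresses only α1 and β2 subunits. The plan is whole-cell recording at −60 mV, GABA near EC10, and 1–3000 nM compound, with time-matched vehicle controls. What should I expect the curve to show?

One current will report everything the compound does, and opposed effects can vanish in such a readout, as when a worm undulates more, turns less and shows the same total bending. Some 4′-chloro compounds look flat at α1β2γ2, probably because classical-site potentiation offsets inhibition elsewhere. There I'd block that site with flumazenil and watch for a fall below baseline.

But that masking requires a classical site, which forms between an α and a γ subunit. These cells have no γ. So I expect no classical potentiation, and flumazenil would have none to remove. If the compound inhibits this receptor, that should appear directly, though I can't promise that it will.

I'll run the ordinary curve as planned, without a flumazenil arm, and report the modulation that I measure.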